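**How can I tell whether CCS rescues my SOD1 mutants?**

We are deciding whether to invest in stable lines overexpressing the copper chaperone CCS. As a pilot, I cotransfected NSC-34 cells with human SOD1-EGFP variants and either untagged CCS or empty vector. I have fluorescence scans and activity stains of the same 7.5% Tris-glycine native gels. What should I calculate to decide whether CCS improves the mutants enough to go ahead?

**Best answer:** Repeat the pilot with SOD1-tdTomato, and use your EGFP versions for imaging and denaturing immunoblots. Your cells make mouse SOD1, which your gels cannot separate from SOD1-EGFP well enough for densitometry. With tdTomato, the gap is sufficient.

At present, your activity signal combines fusion and overlapping host enzyme, while fluorescence counts only fusion. CCS can deliver copper to mouse SOD1 too, so an apparent rescue might belong to the host. Even constant host activity could mislead you if CCS changes the amount of soluble fusion.

Set up each tdTomato construct, including wild type, with and without CCS. Bring along untransfected cells and inactive G85R-tdTomato, and add a CCS-only well to show where any extra host activity lands. For a positive control, pool a wild-type transfection after six hours and replate it into vehicle and 0.5 µM CuATSM.

At around 48 hours, make cleared lysates in cold 100 mM Tris, pH 7.5, supplemented with protease inhibitors and 0.1% Triton X-100. Load them on a native gel with 4.5% stacking and 7.5% resolving layers, both pH 8.8. Keep it at 4°C while applying 60 V for 30 minutes followed by 125 V for 2.5 hours. Take the fluorescence scan, do the NBT/riboflavin stain on that gel, and line them up.

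Don't take the separation on trust, since the evidence is qualitative and limited to one setup. Your negative controls should have no clearing at the fusion positions. If they have some, tune the gel percentage or run length. Also run dilutions to pick a load where both readouts are linear.

Now identify the monomer, dimer, and oligomer bands, and quantify the same species everywhere. Calculate background-subtracted fusion clearing / corresponding fluorescence, with the host band excluded, and scale to empty-vector wild type on each gel. Report dimer fraction separately. A reproducible rise with CCS would support making the lines, though it shows greater activity per soluble fusion and does not establish a change in intrinsic catalysis.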